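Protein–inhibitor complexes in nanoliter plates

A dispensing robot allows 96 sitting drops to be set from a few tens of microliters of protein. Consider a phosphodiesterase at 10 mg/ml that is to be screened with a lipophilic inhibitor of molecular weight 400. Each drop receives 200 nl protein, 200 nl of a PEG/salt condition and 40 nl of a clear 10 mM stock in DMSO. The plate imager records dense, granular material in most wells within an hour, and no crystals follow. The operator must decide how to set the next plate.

Change the solvent in which the inhibitor is delivered. Once diluted elevenfold, DMSO may be unable to hold nearly millimolar hydrophobic compound in a salty drop, and the resulting precipitate can prevent crystal growth. Screening more reservoirs carries the same stock into every well, while lowering the dose risks a partly empty binding site.

1. Make 1 ml of vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. The surfactant probably keeps the compound in micelles after dilution.
2. Dissolve dry inhibitor in it to 10 mM. Each milligram requires 100,000 divided by the molecular weight, in microliters, which here is 250 µl.
3. Check that the robot dispenses this viscous liquid accurately. If it does not, enlarge all volumes in proportion.
4. Combine 200 nl protein with 200 nl reservoir, then add 40 nl stock. Multiplying each stock concentration by 40/440 gives about 0.9 mM inhibitor and 2.3% Cremophor.
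5. Set DMSO drops alongside, and give both solvents controls lacking protein and controls lacking inhibitor. Precipitate without protein points to insoluble compound. Precipitate without inhibitor suggests that the protein tolerates the solvent or reservoir poorly.
6. Seal the plate, equilibrate it at the protein's usual temperature, and judge each solvent by the images of its drops.
7. Calculate an omit map from any crystals obtained. Micelles may lower the free inhibitor concentration, and a crystal may contain protein alone.

Experience with this formulation is very limited, and neither its mechanism nor its best proportions are established. The parallel drops show whether it helps a given system. Compounds that already give bound crystals from DMSO should stay in DMSO.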